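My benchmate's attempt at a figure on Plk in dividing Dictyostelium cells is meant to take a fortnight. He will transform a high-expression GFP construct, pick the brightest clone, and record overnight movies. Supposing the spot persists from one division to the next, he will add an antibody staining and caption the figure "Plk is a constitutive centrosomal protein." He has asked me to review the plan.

A persistent spot is what overexpressed Plk and Nek2 fusions produce in Dictyostelium, whereas their knock-ins are detectable at centrosomes only around mitosis. His movies therefore cannot support that caption. Matching staining would not rescue it, since even a single-band antibody can stain permanently where a knock-in does not, as with Nek2. He should tag endogenous Plk with mNeonGreen, keeping its promoter, and switch to tandem Neon if it is dim. I recommend filming that line with red tubulin and captioning the figure with the detectable window relative to microtubule breakdown.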